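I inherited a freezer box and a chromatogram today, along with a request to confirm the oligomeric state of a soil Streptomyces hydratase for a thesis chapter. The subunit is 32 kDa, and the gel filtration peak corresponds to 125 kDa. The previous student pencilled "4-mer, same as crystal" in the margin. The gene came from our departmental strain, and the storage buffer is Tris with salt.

That pencilled match is weaker than it looks. The column senses size, so a compact or dissociating six-chain complex could land there too. I also don't know that our strain encodes the crystallised sequence. One added cysteine could change the assembly, and nothing in this buffer keeps it reduced. My first jobs are an alignment and SDS-PAGE with and without reductant. Then I'll weigh the species by mass photometry and native mass spectrometry over a dilution series, adding a DTT comparison if chains are linked. Those masses, with their conditions, will go in the chapter.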